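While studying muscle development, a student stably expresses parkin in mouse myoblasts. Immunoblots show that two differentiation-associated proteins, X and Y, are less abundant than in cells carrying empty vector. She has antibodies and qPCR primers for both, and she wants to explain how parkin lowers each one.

A band reflects the balance of production and removal. Parkin can weaken it by repressing transcription in the nucleus or by ubiquitinating the protein.

Question 1. Would recovery with a catalytic-cysteine mutant demonstrate degradation?

No. The mutation can also disrupt repression, directly or through turnover of other transcription factors. Even a purely transcriptional target could recover.

Question 2. What comparison should she make?

She should attach an N-terminal nuclear export signal (NES) to unmutated parkin and compare it with empty vector (EV) and wild type (WT) at matched parkin abundance. After confirming nuclear depletion by imaging and fractionation, she should measure both mRNAs and calculate each protein's retained effect, R = (EV − NES)/(EV − WT).

Question 3. Suppose only WT lowers the mRNAs, and R is near zero for X but near one for Y. What follows?

X is probably repressed, while Y is probably both repressed and degraded. Nuclear degradation of X remains possible. Because the approach is not established in myoblasts, she should check promoter occupancy, binding-site deletion reporters, co-immunoprecipitation and half-lives.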